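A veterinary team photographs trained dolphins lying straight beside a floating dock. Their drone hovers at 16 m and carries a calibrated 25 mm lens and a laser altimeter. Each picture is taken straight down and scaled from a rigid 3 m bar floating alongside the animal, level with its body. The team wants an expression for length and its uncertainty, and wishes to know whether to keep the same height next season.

An object of length L at distance H spans n = fL/(pH) pixels, for focal length f and pixel pitch p. When a laser supplies H, its error s contributes relative error s/H, which favours flying higher.

Here, however, the scale comes from a bar of length B at the same distance, spanning b = fB/(pH) pixels. Dividing gives L = Bn/b, so height cancels. A marking error of k pixels contributes relative error √((k/n)² + (k/b)²), which shrinks as the drone descends. The team should stay at 16 m and keep scaling from the bar.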